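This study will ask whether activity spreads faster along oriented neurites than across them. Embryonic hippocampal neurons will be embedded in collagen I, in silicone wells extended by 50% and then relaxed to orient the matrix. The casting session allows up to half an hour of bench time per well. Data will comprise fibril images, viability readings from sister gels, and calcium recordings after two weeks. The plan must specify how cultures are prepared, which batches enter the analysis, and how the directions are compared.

The propagation analysis needs living networks, so release time is fixed in advance at about five minutes. Using the full half hour at room temperature before releasing this stretch leaves few neurons by day 3. Most still stain live at two hours, so a casting-day check would admit batches that have little network left to record.

Wells 0.35 mm deep in 1 mm PDMS will receive a two-hour coating of 2 mg/ml dopamine hydrochloride in 10 mM Tris, pH 8.5. Once rinsed and dried, they will be extended perpendicular to the intended neurite axis and filled with ice-cold, neutralized 2.5 mg/ml collagen carrying 2–4 million cells/ml. After the short hold and release, gels will spend 30 minutes at 37 °C before receiving medium.

Timing will be confirmed for our collagen by imaging labelled fibrils immediately before relaxation and after gelation. An absence of fibrils in the first image indicates premature release. Long, buckled fibrils in the second indicate late release. Both align poorly. Any adjustment will start from the earliest time that gives good alignment, and will have its own survival check, since the effect of holds between five and 30 minutes is not established.

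Batch eligibility will rest on live/dead staining and a metabolic assay of sister gels on day 3. The reference will be an unstretched gel held for five minutes only, because one exposed to a long wait could mask the loss. Both readings and the actual hold will be reported for every batch. If a batch overruns its hold and loses its neurons, the first response will be to recast with a shorter one.

Propagation speed along the fibril axis will be divided by speed across it within each gel, and these ratios summarised by independent cell preparation. Only batches with confirmed alignment and day 3 survival will enter that comparison.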